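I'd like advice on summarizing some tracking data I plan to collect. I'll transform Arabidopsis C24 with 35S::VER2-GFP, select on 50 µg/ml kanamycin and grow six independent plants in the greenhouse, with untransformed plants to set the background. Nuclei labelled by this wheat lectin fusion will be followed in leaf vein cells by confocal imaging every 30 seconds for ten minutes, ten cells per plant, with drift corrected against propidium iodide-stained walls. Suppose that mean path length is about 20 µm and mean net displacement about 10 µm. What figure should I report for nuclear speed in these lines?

A 20 µm path over ten minutes gives 2 µm/min, or about 1 µm per frame. If that proved wrong despite good background and drift controls, the likeliest culprit would be locating the nuclear centre, since jitter adds length at every step. However, turning a straight 10 µm track into a 20 µm path would need errors of roughly 0.5 µm per axis in every frame. For a bright nucleus, roughly 0.2 µm is more plausible and adds only a few percent.

Untransformed plants also cannot reveal whether a tracked object is a GFP aggregate, or whether imaging provokes movement. Aggregates would have to be mistaken repeatedly for a single, much larger nucleus, which is unlikely. Twenty-one modest exposures should disturb little, and this speed is ordinary for actin-driven plant nuclei. A nuclear marker line would be needed to claim that VER2 causes the movement, but describing these lines requires no such claim.

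Report a mean nuclear speed of about 2 µm/min (0.033 µm/s), stating the 30-second sampling interval and the variation among the six plants. Give the net displacement rate of 1 µm/min and straightness of about 0.5 separately.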